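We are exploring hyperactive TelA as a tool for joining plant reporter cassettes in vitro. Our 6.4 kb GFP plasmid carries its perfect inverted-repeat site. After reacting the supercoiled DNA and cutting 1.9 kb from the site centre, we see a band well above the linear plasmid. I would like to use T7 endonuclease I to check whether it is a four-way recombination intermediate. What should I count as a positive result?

Look for the slow band to turn mainly into 1.9 and 4.5 kb fragments, the distances from the site centre to the two ends. Junctions of this kind tend to fall into their individual arms during even a short digest, consistent with four-strand cleavage. The familiar two-strand model predicts 6.4, 3.8 and 9.0 kb, from the sum and doubles of those distances. Those bands may be weak, so relying on them could make you abandon a working reaction.

Purify the slow band, then run it with and without nuclease. The untreated lane matters because TelA's ordinary resolution reaction also gives 1.9 and 4.5 kb pieces. Alongside, digest linear plasmid that has never met TelA, to see whether the site alone is cut. Arms appearing only in the digested slow material support a junction. Expect the smaller arm to look dimmer.

I would not reclone with an asymmetric centre just to obtain textbook bands, since single arms can persist. This behaviour is known only from qualitative TelA gels, so check your construct with a nuclease dilution series.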